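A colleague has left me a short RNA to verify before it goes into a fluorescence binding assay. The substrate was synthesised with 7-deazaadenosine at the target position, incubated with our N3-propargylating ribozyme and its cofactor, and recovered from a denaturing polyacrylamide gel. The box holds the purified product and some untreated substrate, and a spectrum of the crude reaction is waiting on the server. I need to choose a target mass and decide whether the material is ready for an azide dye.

I should use the ordinary target, the untreated substrate plus 38.02 Da, for both the crude and the purified material.

The case that needs a different number is propargylation at N3 of normal adenosine. There, water attacks C2, the ring opens to a formamide at +56, and loss of the formyl group during gel purification leaves +28. My sample has seen the same ribozyme chemistry and the same sort of gel, but its target is 7-deazaadenosine, whose propargyl adduct stays at +38. Routine verification will do.

First, I will calculate the substrate mass with the analogue included. Replacing a ring nitrogen with CH makes it about 1 Da lighter than the equivalent adenosine strand. I will keep to monoisotopic values throughout and make sure the deconvolution reports the same kind of mass.

Second, I will desalt the untreated substrate and the purified product and measure them under identical conditions. The control checks both my arithmetic and the calibration. The product should lie one propargyl increment above it, and any signal remaining at the control mass would indicate unreacted RNA.

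Third, I will open the crude spectrum. Its product peak should sit at the same mass as the purified one, although the salt adducts may differ.

Fourth, I will use a small portion in a copper-catalysed click reaction with biotin azide and run it beside unclicked material. Untreated substrate put through the same reaction will be my negative control. A slower band that appears only with the clicked product will show that the alkyne is available, which is what the dye coupling depends on.

If the mass is up by 38 Da and the band shifts, I have no reason to spend material on a nucleoside digest. I will record the RNA as singly propargylated and pass it on for labelling.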